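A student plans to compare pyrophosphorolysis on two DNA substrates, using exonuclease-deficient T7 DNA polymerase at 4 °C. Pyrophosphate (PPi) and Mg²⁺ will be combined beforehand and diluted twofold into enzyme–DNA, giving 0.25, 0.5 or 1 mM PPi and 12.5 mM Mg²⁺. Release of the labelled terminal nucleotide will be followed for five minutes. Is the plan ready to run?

Two ingredients that can form a solid will stand together before use. Such a mixture gradually loses whatever exceeds its solubility, leaving less in solution than the recipe states. With magnesium, PPi above roughly 5 mM precipitates in about 30 seconds. Titrations into that range therefore need the two kept apart until the start, and a reaction fast enough to finish first.

That loss requires an excess, however. The strongest solution here is the twofold premix, with 2 mM PPi, which is below the limit. Magnesium also exceeds PPi more than tenfold, so little of it is tied up.

The mixing order can stay, but include the matching unlabelled dNTP, at 20 µM final, to prevent label reincorporation and further shortening. Premix as intended, check that the solution stays clear at its doubled magnesium concentration, follow the full five minutes, fit each time course to an exponential, and compare the substrates at each stated PPi concentration.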